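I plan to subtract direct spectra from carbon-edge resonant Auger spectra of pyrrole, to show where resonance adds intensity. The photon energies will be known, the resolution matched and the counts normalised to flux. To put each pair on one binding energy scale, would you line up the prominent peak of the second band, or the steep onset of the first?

You would be aligning two signals on part of the very thing that may differ between them. Forcing a changed feature to coincide conceals its change and displaces everything else.

The first onset is vulnerable because nuclear motion in the intermediate state can move intensity from the origin into higher vibrations. Matching onsets would then drag the resonant spectrum towards low binding energy. Your subtraction would show false gains and losses on opposite sides of other bands.

Align on the band whose outline is least affected by resonance, even at the cost of steepness. That is probably the second, near 9.2 eV, though the evidence is limited. Calibrate the direct spectrum on its origin, then superimpose the bands separately at each photon energy, with height and offset free. Take the best-preserved band, give its peak the energy of the same direct feature, and shift the whole resonant spectrum accordingly before subtracting.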